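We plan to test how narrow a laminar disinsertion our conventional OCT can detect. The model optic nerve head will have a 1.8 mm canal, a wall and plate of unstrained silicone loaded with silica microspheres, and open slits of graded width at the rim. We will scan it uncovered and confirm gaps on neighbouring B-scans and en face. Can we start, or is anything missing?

I paused over confirming a scan with more of the same scan. Methods with a common weakness repeat each other's mistakes, as when two antibody-based maps of protein binding overlook the same DNA sites.

In a real eye, birefringent scleral collagen changes the light's polarization, and conventional OCT can display intact tissue as a dark band through all those views. A gap there remains only suspected until it survives polarization-independent imaging.

That false band needs a birefringent material in the light path, however. Unstrained silicone and silica spheres are optically isotropic, and nothing covers your model, so there is no counterpart to the collagen. You can start. Scan each slit, confirm it on adjacent slices and en face, and report the narrowest width that you reliably detect in the model.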